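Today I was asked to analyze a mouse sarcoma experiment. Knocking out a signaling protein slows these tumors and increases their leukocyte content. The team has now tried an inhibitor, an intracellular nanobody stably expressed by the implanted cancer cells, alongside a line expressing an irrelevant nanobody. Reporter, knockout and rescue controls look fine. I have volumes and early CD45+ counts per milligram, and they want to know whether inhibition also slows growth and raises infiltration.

My first question is which cells encounter the inhibitor. With a circulating drug, leukocytes and their precursors are exposed too. Tumors can then grow as slowly as knockouts while losing immune cells, even with good specificity controls. Reports of this are inconsistent, so any such drug needs its own check, using early counts and Rag2-deficient hosts.

This nanobody, though, is made inside the sarcoma cells and stays there. It acts in the same compartment as the deletion, and the marrow is never dosed. The irrelevant nanobody controls for expressing a foreign protein. I have no reason to add a search for systemic leukocyte toxicity.

The ordinary analysis will do. I will divide mean volume in the inhibitor group by the mean in its control group, compare log volumes, and compare CD45+ cells per milligram, treating each mouse as one observation. I will report confidence intervals beside the knockout's estimates. If growth falls and infiltration rises, I can say that inhibition within cancer cells reproduces both effects.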